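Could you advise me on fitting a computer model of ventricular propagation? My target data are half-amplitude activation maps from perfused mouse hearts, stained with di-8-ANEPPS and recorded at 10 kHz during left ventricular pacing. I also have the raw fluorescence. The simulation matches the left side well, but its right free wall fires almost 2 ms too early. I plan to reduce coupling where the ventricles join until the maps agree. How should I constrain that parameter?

Leave coupling unchanged until you have inspected the right ventricular traces. A fast rise followed by a slow climb, probably light from the septum, can postpone the half-amplitude crossing by your entire mismatch. You would then be fitting an optical artifact.

Rebuild the target maps using each upstroke's peak Savitzky–Golay derivative, checking that it marks the first fast phase, and compare the model with both versions. Expect about half the bias to survive, although that estimate is tentative. Where upstrokes have two phases, add junctional resistance only if unipolar electrograms confirm a delay.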